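In the W303 background of the yeast Saccharomyces cerevisiae, cells carrying an integrated SAT1-flipper grow poorly in nourseothricin broth, even though they grow on nourseothricin agar. This removable cassette contains the SAT1 resistance gene and FLP recombinase, which cuts the cassette out under control of the maltose-inducible Candida albicans MAL2 promoter. Picking colonies into selective broth as usual can therefore yield too few cells or make correct clones look like false positives.

One possible explanation is that the promoter leaks, so cells keep losing the cassette. Another is that a single SAT1 copy gives too little resistance for broth.

A workable recipe is to select and propagate transformants on YPD (yeast extract, peptone, dextrose) agar with 10 or 75 µg/mL nourseothricin. Choose a dose that stops the untransformed parent, and verify clones by PCR. If you need more cells or a liquid culture, run this check:

1. Inoculate a verified clone and its parent at equal density into YPD broth with 0, 10 and 75 µg/mL nourseothricin, and streak both on matching plates. Read optical density the next day and plates after two to three days.
2. If the clone grows well in broth at a dose that stops the parent, use that broth.
3. If it grows well under selection only on agar, keep the clone and use plates. For more cells, first try scraping patches grown on selective agar.
4. If you still need liquid, plate equal volumes of the clone's diluted drug-free culture with and without drug. Similar counts mean short drug-free cultures are fine. If counts are much lower on drug, stay on plates. To look for excision, test single colonies from the drug-free plate by PCR with primers flanking the cassette.

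To remove the cassette deliberately, grow cells overnight at 28 °C in 3 mL of drug-free YP-maltose, then on YP-maltose agar for three days. Streak colonies on YPD with and without 10 µg/mL nourseothricin, and confirm sensitive ones by PCR.

The broth problem is known for insertions at the SEF1 gene. Whether it extends to other loci, other backgrounds, close relatives or flippers with another promoter, including GAL1, isn't established. In those cases, keep clones on selective agar and run the check before relying on selective broth.

Ordinary broth culture remains right for verified, already excised strains grown without drug, and for hygromycin selection of plasmids in strains with no flipper. While the cassette must stay in, default to plates, and never discard a clone just because it fails in nourseothricin broth.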